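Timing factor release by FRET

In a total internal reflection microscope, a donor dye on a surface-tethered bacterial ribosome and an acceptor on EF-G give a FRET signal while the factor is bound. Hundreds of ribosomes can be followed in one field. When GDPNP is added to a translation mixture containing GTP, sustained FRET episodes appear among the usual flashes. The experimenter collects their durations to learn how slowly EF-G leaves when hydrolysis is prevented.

These durations can reflect the solution as much as the complex. EF-G appears to release GDPNP slowly without leaving the ribosome, after which GTP offers an exit and fresh analog extends the episode. Moving from a GTP-rich to an analog-rich mixture can thus lengthen episodes severalfold, which no single mixture will reveal.

Prepare at least three channels spanning roughly 10 to 75 percent GDPNP at fixed total nucleotide, and one with GTP alone. Because loss of either dye ends the signal, aim for a bleaching lifetime about ten times the longest expected dwell. Film for several minutes, censoring unfinished episodes. For each channel separately, maximize the likelihood under

p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast),

where f is the slow fraction.

Departure with analog still bound predicts that only f increases with the ratio. Exchange predicts that τslow increases too, in which case a lifetime is meaningful only alongside its ratio. The evidence for exchange is indirect, so examine long episodes for interruptions that might mark replacement of the whole protein.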